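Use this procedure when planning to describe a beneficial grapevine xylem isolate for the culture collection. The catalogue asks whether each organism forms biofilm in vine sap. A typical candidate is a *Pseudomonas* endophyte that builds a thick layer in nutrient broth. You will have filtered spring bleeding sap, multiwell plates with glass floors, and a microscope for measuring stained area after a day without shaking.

Do not enter a negative from bare glass alone, because the surface can limit biofilm in sap. A carboxymethyl cellulose (CMC)–dopamine coating increases coverage about sixfold for one *Ralstonia* strain in tomato sap. Its value for vine isolates is not established, so these steps test it.

1. Measure growth and biofilm in both sap and broth on bare wells. Stop if sap gives ample biofilm, since coating takes about a week to prepare.
2. Otherwise, make 10 mg/mL sodium CMC in 0.1 M MES, pH 5.5. Add one-third volume of ethanol, then one molar equivalent of DMTMM, and wait 15 minutes to activate the polymer.
3. Couple it with 0.7 equivalents of dopamine hydrochloride, stirring for one day at room temperature in the dark.
4. Remove unbound reagents by dialysis, using 1% NaCl for two days and water for three. Freeze-dry and keep at −20°C. Read at 280 nm to verify bound dopamine.
5. Cover the glass with 20 mg/mL aqueous conjugate containing 20 µL of 1 M NaOH per mL. Leave overnight at 37°C, then rinse three times with water. Check with Calcofluor White or a drop in water contact angle, so that failed coating is not mistaken for an unresponsive isolate.
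6. Set up coated and bare glass with the same sap culture at OD600 0.1. This pairing matters most, because only the surface differs. Include cell-free sap on each, since any stain held by the coating would inflate the gain.
7. Incubate for 24 hours at 28°C. Empty the wells, apply 1% crystal violet for 25 minutes, and wash three times to clear loose dye.
8. Measure at least ten fields per condition to allow for patchiness, and subtract the respective blanks.
9. Adopt coated glass if corrected coverage is higher. If it isn't, leave the catalogue entry open and investigate nutrients, time and flow.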